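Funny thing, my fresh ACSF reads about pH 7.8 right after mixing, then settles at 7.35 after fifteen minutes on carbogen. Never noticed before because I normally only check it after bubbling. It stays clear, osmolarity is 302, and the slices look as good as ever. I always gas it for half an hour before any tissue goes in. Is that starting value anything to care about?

No, that is normal for bicarbonate-buffered ACSF. Its pH depends on the ratio of bicarbonate to dissolved CO2, and freshly mixed solution holds little CO2, so it starts alkaline. Carbogen supplies the rest and brings it to the intended value. A final pH of 7.35, an osmolarity of 302 and healthy slices all say the solution is fine, and your half hour of gassing leaves a comfortable margin.

Don't adjust the starting value with acid, because that consumes bicarbonate and leaves the pH too low after bubbling. The only practical concern at alkaline pH is calcium precipitation, which your clear solution argues against. If a batch ever turns cloudy, remake it and gas for ten minutes before adding the calcium. Otherwise, carry on as you are.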